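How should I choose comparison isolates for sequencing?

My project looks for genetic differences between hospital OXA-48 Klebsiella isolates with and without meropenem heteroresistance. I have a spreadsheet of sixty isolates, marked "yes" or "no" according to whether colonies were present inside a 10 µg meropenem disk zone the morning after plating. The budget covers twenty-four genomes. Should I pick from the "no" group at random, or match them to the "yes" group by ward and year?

Best answer: Matching is reasonable, but you do not have a negative group yet. With OXA-48 producers, colonies can emerge between the overnight reading and 40 hours. Your "no" isolates may therefore include positives, which would blur real differences or lead you to genes associated merely with earlier colony appearance.

Relabel every "no" as "undetermined" and retest before buying any sequencing. Use Mueller–Hinton agar at 37 °C with your meropenem disk and, ideally, one containing 10 µg meropenem plus 5 µg avibactam. Photograph at 18–20 hours, reincubate, and inspect again at hour 40.

Carry a susceptible control throughout. Its zone staying clear argues against drug decay alone, and growth there means repeating the run. Colonies confined to the plain meropenem zone suggest an avibactam-sensitive enzyme is needed.

Put isolates with same-species colonies at either reading in the positive group, noting when they appeared. Draw matched comparators only from those still clear at 40 hours.

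There is no established miss rate for correcting the old spreadsheet, and the screen has little validation, so check your chosen isolates by population analysis profiling.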